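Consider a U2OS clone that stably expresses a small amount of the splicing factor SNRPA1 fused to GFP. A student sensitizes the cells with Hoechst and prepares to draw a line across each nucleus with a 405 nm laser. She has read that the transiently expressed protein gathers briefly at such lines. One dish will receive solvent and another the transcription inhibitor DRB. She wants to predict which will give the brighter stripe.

Expect a stripe with DRB and little or none with solvent. Although removing nascent RNA might seem bound to weaken recruitment, only unoccupied molecules can relocate quickly. At low expression, splicing appears to occupy most SNRPA1. Inhibition can release it, while transfection provides a surplus.

To check this working explanation, compare solvent with hour-long treatments of 50 μM DRB or 100 nM spliceostatin A, and with two to four times higher expression. Recruitment under all three conditions supports a limited free pool, without proving that the native protein ordinarily accumulates.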